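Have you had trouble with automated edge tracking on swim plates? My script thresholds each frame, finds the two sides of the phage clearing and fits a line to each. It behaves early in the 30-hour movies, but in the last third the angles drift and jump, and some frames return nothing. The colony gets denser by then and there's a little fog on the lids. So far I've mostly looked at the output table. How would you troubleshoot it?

There are two likely culprits. The threshold may fail as density rises and fog lowers contrast, or the edges may stop being straight. If the front is still advancing that late, unconsumed attractant in the clearing can draw its flanks inward until they rejoin, leaving only a thin trail. Before changing anything, overlay the mask, edge points and fitted lines on about twenty frames, including the failures.

If the edges really curve or merge, drop the angles and report gap width at the front against radius, allowing widths near zero. Subtracting consecutive frames helps separate the front from lysis behind it. If the mask is wrong but the edge is visible, correct the background and threshold each frame locally, or find the strongest gradient along arcs around the inoculum. If the mask is right and the edges straight but the lines jump, use RANSAC, exclude the rim and search near the previous edge.

Where fog hides the edge even by eye, mark those frames as missing, and keep the lid slightly warmer than the agar next time. Check the revised script against a few hand-traced frames.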